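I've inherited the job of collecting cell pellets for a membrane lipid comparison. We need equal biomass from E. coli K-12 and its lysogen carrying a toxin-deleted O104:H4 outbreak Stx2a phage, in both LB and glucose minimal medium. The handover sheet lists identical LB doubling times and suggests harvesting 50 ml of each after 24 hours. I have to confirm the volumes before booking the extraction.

I can't size harvests from doubling times. In plain LB, this phage's lysogens can crash early in stationary phase to roughly 10-30% of parental final OD, apparently by spontaneous induction. That is probable but untested for our deletion derivative, and it isn't universal, since uninduced 933W lysogens can release no detectable phage.

I'll first record full curves in both media and compare phage-to-chromosome qPCR ratios between exponential starters and final whole cultures. If OD falls while the ratio soars, extra volume would collect lysing cells, so I'll harvest both strains before the peak.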